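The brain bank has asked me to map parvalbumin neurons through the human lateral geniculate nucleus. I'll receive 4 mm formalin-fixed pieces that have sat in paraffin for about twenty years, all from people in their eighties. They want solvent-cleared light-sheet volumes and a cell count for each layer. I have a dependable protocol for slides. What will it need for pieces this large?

These neurons will be loaded with lipofuscin. On slides I deal with that using copper sulfate at the very end, and I mustn't copy that habit here. In thick archival human tissue headed for solvent clearing, copper given after labeling suppresses the antibody signal. Perhaps it quenches the bound dye. Given first, it takes away most of the background and leaves the staining intact.

So my copper goes in once the peroxide bleach is washed out. I'll use 10 mM in 50 mM ammonium acetate, pH 5, for three hours in the dark at room temperature and 50 rpm. I'll follow it with two hour-long PBS washes and one overnight, then retrieve, permeabilize, block, label and clear. My slide protocol can stay as it is.

Other labs' experience is mixed, so I'll ask for three matching scraps and treat one early, one late and one not at all. I'll compare surfaces and centers without touching the microscope settings. I expect the early one to win, and then I'll pretreat the whole series.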